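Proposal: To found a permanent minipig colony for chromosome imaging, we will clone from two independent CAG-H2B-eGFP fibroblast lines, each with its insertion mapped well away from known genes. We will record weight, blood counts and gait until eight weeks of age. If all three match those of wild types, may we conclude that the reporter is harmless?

Review: Disruption of a host gene is the obvious objection, and the mapping largely answers it. My concern is that a short observation is being used to certify a lifetime of overproducing a biologically active protein. Where injury accumulates gradually, an early examination scores affected animals as healthy.

Eight weeks would give just that false reassurance. Pigs expressing this histone fusion from CAG can start life normally, then develop lameness, tremor and ataxia with axonal degeneration at three to five months, probably through overexpression. Matching the controls would establish only that these measures are normal in young piglets.

Change both the construct and the follow-up. Knock a promoterless IRES-H2B-eGFP cassette into the ACTB 3′ untranslated region, leaving actin's coding sequence and polyadenylation signal intact. This gives roughly half the signal, plenty for imaging, and healthy breeders. Keep the colony heterozygous, since homozygotes are untested, and score gait in founders and offspring well past five months before calling the line sound.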